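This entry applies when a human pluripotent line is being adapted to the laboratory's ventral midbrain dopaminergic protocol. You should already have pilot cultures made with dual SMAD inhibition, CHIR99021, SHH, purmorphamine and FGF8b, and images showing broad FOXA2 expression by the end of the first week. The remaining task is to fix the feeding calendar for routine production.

1. Start 2 µM purmorphamine on day 1. Compare stopping on day 7 with continuing through day 16, because continuation can markedly increase EN1 after FOXA2 is widespread.
2. Match everything else, including harvest day, since EN1 also rises with time.
3. Count EN1/LMX1A double-positive cells among all nuclei. FOXA2, LMX1A and OTX2 percentages alone can hide the difference.
4. Run at least three differentiations, because supporting evidence is limited.
5. Adopt the consistently higher-scoring schedule, provided FOXA2 and OTX2 persist and GBX2 and KROX20 stay low, since hindbrain also expresses EN1.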